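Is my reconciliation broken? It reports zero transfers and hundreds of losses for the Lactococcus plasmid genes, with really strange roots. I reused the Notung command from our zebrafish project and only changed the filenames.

Most likely transfers are simply switched off. Notung defaults to duplication and loss only, which suits zebrafish, but forces it to explain plasmid transfer as ancient duplications followed by many losses. Rooting minimises that same cost, hence the strange roots.

1. Look for --infertransfers true in your command and add it if missing. You need version 2.8 or later, and the option must be on for rooting as well as reconciliation.
2. Remove any zebrafish cost settings. For counting events, start with the defaults of 1.5 for duplication, 3 for transfer and 1 for loss, then try transfer costs from 2 to 6. For rooting, 2, 5 and 1 respectively tend to work better.
3. Rerun from the original gene trees with a rooted, binary Lactococcus species tree, and check that --speciestag matches your new tip labels.

Try one family first. If transfers appear and losses plummet, you have your answer. If transfers were already enabled, look for a prohibitively high transfer cost or tips mapped to the wrong strains.

Expect some tied roots even after the fix, and treat events on weakly supported branches cautiously. Frequent transfer pushes parsimony roots toward the tips, so above roughly 0.05 transfers per leaf, which is likely for plasmid genes, root on branch lengths by minimal ancestor deviation (MAD) and reconcile those trees. If Notung finds no temporally feasible solution, or the event counts swing with the costs, use ALE or GeneRax, which estimate the rates from the data. Some remaining losses may be artificial too, since plasmids are easily lost in culture or missed in assemblies.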